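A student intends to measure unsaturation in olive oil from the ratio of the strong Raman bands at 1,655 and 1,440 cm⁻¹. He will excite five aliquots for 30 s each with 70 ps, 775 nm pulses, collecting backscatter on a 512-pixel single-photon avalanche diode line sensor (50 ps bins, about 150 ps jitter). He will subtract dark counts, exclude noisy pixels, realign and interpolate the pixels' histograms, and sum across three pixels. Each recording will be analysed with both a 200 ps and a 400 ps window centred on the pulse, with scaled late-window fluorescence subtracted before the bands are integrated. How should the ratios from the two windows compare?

Raman scattering is effectively instantaneous, so both bands follow the same time profile. Combining the 70 ps pulse with 150 ps of jitter gives a response roughly 165 ps wide at half maximum. Treating this as Gaussian, a centred 200 ps window collects roughly 85% of the Raman photons and a 400 ps window collects nearly all of them. The fraction is essentially the same for both bands, so it cancels in their ratio.

Residual timing offsets could make the narrow window collect different fractions at different pixels. To alter the ratio appreciably, though, they would have to be a sizeable part of the window and differ systematically between the two bands. The histograms have been realigned and interpolated, so the remaining errors should be below one 50 ps bin. A centred window is also tolerant of small shifts, because the loss at one edge is largely recovered at the other. Even a 25 ps error costs only about 3% of a pixel's signal, and integrating each strong band over several pixels averages such errors down further.

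The wider window admits more fluorescence, but the scaled subtraction removes its average contribution, leaving some extra shot noise.

The two windows should therefore give the same 1,655/1,440 ratio to within a few percent or better, and the same estimate of unsaturation, with both band areas roughly 15% smaller in the 200 ps window.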